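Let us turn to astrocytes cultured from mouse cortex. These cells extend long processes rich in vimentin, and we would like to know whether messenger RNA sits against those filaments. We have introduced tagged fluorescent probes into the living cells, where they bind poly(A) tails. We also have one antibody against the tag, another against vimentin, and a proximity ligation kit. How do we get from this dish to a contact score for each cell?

A spot appears when two antibodies bind close enough for their associated DNA strands to template a circle, which is ligated and amplified. All of that happens inside fixed material, so the count depends on how you fixed it.

Habit says to use paraformaldehyde to hold on to the RNA. But our hybridization finished while the cells were alive, and we can fix for the protein. With vimentin, methanol followed by acetone yields more spots than 1% paraformaldehyde, with no detectable drop in probe signal. Making up the paraformaldehyde in a cytoskeletal buffer such as BRB80 does not close the gap. Crosslinks might hide epitopes or obstruct the reaction, although that is untested. Remember above all that ordinary immunofluorescence can look the same under both treatments.

At the bench, first return the loaded astrocytes to growth medium for 15 minutes. Second, give them 10 minutes in methanol and 2 minutes in acetone. By convention the solvents are neat and at −20 °C, and three PBS washes follow. Third, titrate your antibodies in the ligation assay, beginning two- to twentyfold below staining concentrations. Fourth, collect stacks through entire cells. Divide the spot count by the RNA probe volume, and also find what percentage of that volume overlaps ligation signal.

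Fifth, check the choice, because support for it is narrow and the gain in astrocytes is something you must measure. Process both fixatives in parallel, about 30 cells apiece, and do it again on another day. Give each an untagged probe control, where overlap should be around 0.2% or lower. Give each a sample whose vimentin was disrupted with 6 mM acrylamide for 4 hours, where spots should almost vanish. Watch probe volume for RNA loss. The fixative you adopt is the one with the most specific ligation signal that also retains the RNA and the filament network.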